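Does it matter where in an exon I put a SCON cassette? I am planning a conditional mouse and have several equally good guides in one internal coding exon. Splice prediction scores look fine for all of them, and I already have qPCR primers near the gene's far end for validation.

Yes. Pick a site where the exon's remaining downstream length is not divisible by three, and confirm that deleting it creates an early stop. Despite good scores, the cassette's donor may join the following exon, removing that stretch and the cassette's stops. Where this happens, it affects some messages before Cre and virtually all afterwards, so an in-frame product could stay functional.

Reports conflict and prevalence is unknown, so check your mice. Quantify that stretch's junction with the following exon against wild type, because your distant primers also count shortened messages.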